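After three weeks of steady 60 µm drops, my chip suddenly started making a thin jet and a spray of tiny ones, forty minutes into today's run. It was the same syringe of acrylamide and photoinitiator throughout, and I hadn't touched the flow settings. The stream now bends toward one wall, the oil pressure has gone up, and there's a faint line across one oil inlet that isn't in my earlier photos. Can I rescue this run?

Probably, yes. That faint line is most likely a fiber partly blocking the oil inlet, which would raise the pressure and unbalance the oil streams, pushing the aqueous phase sideways into a jet. You'll need to pause and flush it out.

1. Switch off the lamp and change the collection tube to protect the good beads. Stop the aqueous pump, then the oil, and shade the chip. Let the pressure fall before opening fittings, and wear gloves and eye protection for the acrylamide.
2. Focus through the line at higher magnification. A fiber lies within the channel and may move when you nudge the flow. A crack usually extends beyond the walls and wouldn't raise the pressure.
3. Disconnect the affected oil line, leave that port open to waste, and close the other inlets. Push filtered oil gently in through the outlet, in short pulses, so the fiber leaves the way it came. Forcing it forward could wedge it in the junction.
4. If it stays put and the chip is PDMS, massage just above it while flushing. Otherwise, clear out the monomer and backflush with isopropanol, if the chip and coating tolerate it, then with oil.
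5. Refill a clean syringe with filtered oil and flush its tubing to waste before reconnecting. Start the oil first, then bring in the aqueous phase.
6. Resume collecting once the pressure is normal, the stream is centered, and the drops have held at 60 µm for five to ten minutes.

If the pressure recovers but the stream clings to the wall, that patch has been wetted. Run oil alone for ten minutes, and if necessary rinse, dry and renew the hydrophobic coating. If the obstruction won't move after about twenty minutes, change chips. Lowering both flows may restore dripping if you have no spare, but keep those beads separate because their size will probably differ.

A 2 µm inline filter on the oil line should help prevent a repeat. Keep paper wipes away from open ports too, since they shed just this kind of fiber.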